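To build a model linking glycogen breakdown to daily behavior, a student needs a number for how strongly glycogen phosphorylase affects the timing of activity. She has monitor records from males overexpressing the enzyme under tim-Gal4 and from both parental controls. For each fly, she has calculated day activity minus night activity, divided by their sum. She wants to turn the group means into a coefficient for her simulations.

First record matched flies expressing lacZ and luciferase under tim-Gal4, alongside the enzyme and all parental controls. Unrelated proteins can themselves shift this index despite normal period and rhythm strength.

Approximately, parents measure baseline, unrelated proteins measure baseline plus burden, and phosphorylase measures baseline plus burden plus its specific effect. Subtracting parents thus leaves burden in the coefficient, possibly accounting for all of it. Instead, calculate the phosphorylase mean minus each unrelated protein's mean. Fit a specific effect only if phosphorylase differs consistently from both and from its parents. Attributing it to glycogen breakdown also requires a difference from a comparably expressed catalytic mutant.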